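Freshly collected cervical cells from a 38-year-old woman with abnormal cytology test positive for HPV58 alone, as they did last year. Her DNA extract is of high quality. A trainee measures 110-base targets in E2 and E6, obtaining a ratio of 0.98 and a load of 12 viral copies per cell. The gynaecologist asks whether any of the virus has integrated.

**Question 1. What can the trainee say so far?**

Only "no E2 disruption detected" is justified. If the circle had opened in E1 or L2, those 110 bases could still amplify perfectly well.

**Question 2. Which experiment would address the gynaecologist's question?**

Make nearly every position from E1 through L1 lie inside an amplicon. Five HPV58-specific tiles, each 1–2 kb, can span E1, E2, E4/E5, L2 and L1. Quantify them and a length-matched E6/E7 reference individually, allowing longer extension and confirming efficiency on each standard curve. Then find the smallest tile-to-reference ratio. Provided intact controls stay above 0.9, read 0.1–0.9 as mixed, lower values as integrated and higher values as presumed episomal.

**Question 3. Suppose L2 gave 0.6 and the other four tiles gave 1.0. What would the call be?**

It would be mixed, with about 40% of copies disrupted in L2. The average, 0.92, would wrongly pass as episomal. An episome with a deletion could give the same pattern, so confirmation means sequencing a virus–host junction that matches the L2 loss.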